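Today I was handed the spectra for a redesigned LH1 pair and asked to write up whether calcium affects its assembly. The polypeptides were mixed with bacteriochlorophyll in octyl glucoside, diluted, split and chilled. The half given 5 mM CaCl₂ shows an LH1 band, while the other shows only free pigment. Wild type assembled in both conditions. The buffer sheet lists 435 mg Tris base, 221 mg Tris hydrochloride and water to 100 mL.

I will write this up as it stands: the pair assembled with calcium, and no assembly was detected without it under these conditions. I would hesitate if the buffer contained added salt or 50 mM phosphate, because an ionic strength of around 0.06 M can erase weak calcium-free assembly in an engineered pair while sparing wild type. This recipe, however, gives only about 0.015 M, already about as low as useful buffering allows. There is no excess salt to remove, so I will state the buffer alongside the result and finish the report.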